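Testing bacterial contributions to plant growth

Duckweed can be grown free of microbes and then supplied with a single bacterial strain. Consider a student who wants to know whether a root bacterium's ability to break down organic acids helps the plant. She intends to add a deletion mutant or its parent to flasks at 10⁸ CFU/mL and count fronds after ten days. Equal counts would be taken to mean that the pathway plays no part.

Whether a bacterial mutation affects a host can depend on how many cells are added. Aedes aegypti larvae given E. coli defective in fatty acid degradation develop normally at about 10⁸ CFU/mL, but fewer become adults at about 10³, even when the bacteria grow and colonise well. A large inoculum could bring enough metabolites to compensate, or a mutant expanding from a small one could generate harmful by-products. It is possible that plants show such masking too, so equal frond counts at one heavy dose would not settle her question.

She should compare the strains within each of two doses, 10⁸ and provisionally 10³ CFU/mL, using identical medium and uninoculated flasks. If the parent gives no benefit at 10³, she raises this to the lowest reliably effective dose. Plating confirms the inocula, while viable counts from medium and roots reveal poor establishment, which must be investigated before the pathway is credited. Complementation confirms any deficit.

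She should therefore add the dilute flasks, and dismiss the pathway, under her stated conditions, only if their confidence interval also excludes an appreciable loss of fronds.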